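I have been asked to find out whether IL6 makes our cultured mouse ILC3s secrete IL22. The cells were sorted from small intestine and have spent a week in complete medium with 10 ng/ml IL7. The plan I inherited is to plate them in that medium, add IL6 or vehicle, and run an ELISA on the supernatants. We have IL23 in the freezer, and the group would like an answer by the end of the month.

What bothers me is the medium. IL7 keeps these cells alive, but it can also synergize with IL6 while inducing little IL22 itself. My vehicle wells could look blank even if IL7 were amplifying every stimulated well. Subtracting them would leave that amplification in, and I would credit it all to IL6. Above all, I need wells that get IL6 without IL7.

I will wash the cells thoroughly, resuspend them in IL7-free medium and dilute every stimulus in it. Half the wells will get IL7 back at 10 ng/ml. Each half will receive IL6 at 0, 1, 10 or 50 ng/ml, or IL23 at 10 ng/ml as a positive control. In quadruplicate, that makes 40 wells. The lower doses matter because saturation can hide synergy. If the yield is poor, I will give up a dose and keep both halves.

At 24 hours I will measure IL22 and count viable cells in every well. For each dose, I will use the means to calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. A answers the group's question. If B − A is positive across independent preparations, the response is more than additive.

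Dying cells could give me the same pattern, so I will redo the arithmetic per viable cell and check that the deprived cells still respond to IL23. If they are failing, I will shorten the assay or find the lowest IL7 dose that sustains them, and report the result as conditional on IL7.

The evidence for this synergy is limited to one mouse lymphoma line, so my plate has to tell me whether it applies to ILC3s. I should also note that washing may not undo earlier priming, and that a negative at 24 hours leaves a later effect open.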